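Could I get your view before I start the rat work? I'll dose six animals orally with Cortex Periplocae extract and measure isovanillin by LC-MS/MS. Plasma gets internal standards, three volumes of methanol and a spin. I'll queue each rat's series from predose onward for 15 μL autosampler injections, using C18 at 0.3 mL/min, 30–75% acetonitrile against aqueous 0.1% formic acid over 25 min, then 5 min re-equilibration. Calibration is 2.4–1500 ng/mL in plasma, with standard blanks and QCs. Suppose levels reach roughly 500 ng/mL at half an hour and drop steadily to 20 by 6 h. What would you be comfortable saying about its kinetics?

I picture isovanillin leaving the plasma for methanol, which stops most enzyme activity, then waiting about half an hour for each injection ahead of it. Because the queue follows sampling order, loss in the vial or drifting response could imitate elimination. But that would need to approach 25-fold within hours to explain this curve, which is implausible for this fairly stable aldehyde and would be obvious in bracketing QCs. Carryover works the other way, and even 1% of the peak adds only 5 ng/mL to the next sample, where levels are still high.

On the column, it is weakly retained at 30% acetonitrile, so I wonder about its neighbours. The bark's 4-methoxysalicylaldehyde has the same mass but should elute considerably later. Vanillin, or a conjugate fragmenting in the source, could lie closer. Either would have to supply a substantial share of the signal to alter the slope much, which I would not assume, though I would confirm isomer separation and matching ion ratios.

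I would be comfortable reporting rapid absorption, an observed peak near 500 ng/mL at half an hour, and an apparent half-life of roughly 1.2 hours, from 4.6 halvings in 5.5 hours. The true peak could be earlier, and oral dosing alone cannot give absolute clearance or bioavailability.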